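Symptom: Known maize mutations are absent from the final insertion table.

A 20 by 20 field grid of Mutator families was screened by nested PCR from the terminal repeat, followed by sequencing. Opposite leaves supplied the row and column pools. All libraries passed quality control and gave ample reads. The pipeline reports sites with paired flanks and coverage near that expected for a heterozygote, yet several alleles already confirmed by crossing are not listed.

Likely cause: The reporting rules assume that all junctions amplify alike. Differences in repeat variant and flank probably compound over the cycles, spreading counts over hundreds of times and sometimes erasing one end. Extra sequencing may not recover it.

Check: Look up the missing alleles in the unfiltered counts. Reads in the correct row and column, even from a single flank, show that filtering lost them.

Remedy: Remove both the paired-flank rule and the coverage rule, and rely on each insertion's repeatability between pools.

1. Verify the Mu bases following the primer.
2. Move reverse-read starts eight bases left, and total both orientations.
3. Scale counts by mean pool total over individual pool total.
4. Place the detection floor just above the background in unrelated pools.
5. Accept anything exceeding it in exactly one row and one column, without insisting on twofold agreement.

Treat single-axis hits as probably somatic. Hits in several rows and columns need genotyping to identify their carriers. Afterward, confirm that row and column counts correlate, and test inheritance for a sample that includes the weakest rescued sites.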